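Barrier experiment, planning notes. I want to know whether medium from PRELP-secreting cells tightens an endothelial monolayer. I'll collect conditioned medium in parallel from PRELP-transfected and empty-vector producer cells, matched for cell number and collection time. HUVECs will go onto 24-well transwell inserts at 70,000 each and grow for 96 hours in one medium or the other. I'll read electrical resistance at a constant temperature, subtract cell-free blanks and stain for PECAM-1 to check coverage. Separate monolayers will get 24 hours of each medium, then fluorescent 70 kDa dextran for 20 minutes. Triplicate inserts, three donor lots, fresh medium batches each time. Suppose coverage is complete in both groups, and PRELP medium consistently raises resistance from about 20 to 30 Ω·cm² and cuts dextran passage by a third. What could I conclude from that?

A HUVEC landing on the insert attaches, spreads and builds junctions over four days in partly spent medium. Matched producer cultures should make that nutritional burden similar in both groups. The cell may also secrete some PRELP itself, but control cells would do likewise. To mask the treatment, that background would have to nearly saturate the response, which the consistent difference argues against.

At measurement, the cell feels movement and, for dextran, a change of fluid, which can briefly loosen junctions. Both groups experience this, however, and temperature is controlled. Handling would have to favour one group repeatedly by about 10 Ω·cm² and also bias a separate tracer assay, which is unlikely. Complete coverage excludes bare patches, and twenty minutes with dextran leaves little time for the established state to fade.

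The supported conclusion is that medium from PRELP-transfected cells tightens HUVEC monolayers relative to control medium, raising resistance by about 50% at 96 hours and cutting 70 kDa dextran passage by a third after 24 hours. These modest resistances are normal for HUVECs. Attributing the effect to PRELP itself, as opposed to another secreted change it induces, would take PRELP depletion or purified protein.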